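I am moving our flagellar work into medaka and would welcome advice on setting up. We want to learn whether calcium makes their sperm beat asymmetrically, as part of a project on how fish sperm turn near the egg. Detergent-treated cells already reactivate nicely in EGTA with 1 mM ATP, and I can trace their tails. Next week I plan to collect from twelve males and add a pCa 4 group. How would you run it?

Titrate ATP at pCa 4 before you commit those twelve males. Success in EGTA does not show that the recipe works in calcium. In zebrafish, higher ATP quickens the beat while fewer sperm start, and high calcium can bring complete failure around 150–200 µM. That figure has limited support and may not transfer, since many species do well at millimolar ATP.

Split one demembranated sample, kept on ice and under an hour old, between 0.1 mM EGTA and 0.1 mM CaCl₂. In each, try 50, 100, 150 and 200 µM ATP alongside your present 1 mM. Include 50 µM ADP everywhere, as it evens out frequency in zebrafish. Note the share of cells beating and their frequency as separate outcomes. Run both groups at the concentration with the largest share beating steadily in calcium.

For the comparison, capture head-attached sperm at about 100 frames per second, or faster if needed to get five frames per cycle. Fit pooled tangent angles against arc length as θ(s) = κs + b, and present |κ| as asymmetry beside the share reactivated.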